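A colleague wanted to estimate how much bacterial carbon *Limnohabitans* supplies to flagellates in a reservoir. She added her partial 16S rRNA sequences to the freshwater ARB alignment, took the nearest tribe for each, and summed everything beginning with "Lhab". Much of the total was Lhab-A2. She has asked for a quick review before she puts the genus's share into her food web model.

That share may be too high. Lhab-A2 appears to mix true *Limnohabitans* with *Polaromonas* relatives, and between such close genera, small errors in a curated alignment can misplace the references themselves. Before modelling, she should export the references, add cultured members of every neighbouring genus, remove the gaps, and realign them together with her sequences in MAFFT. She should then build trees at full length and trimmed to her region, counting only sequences supported within *Limnohabitans* in both. Unstable ones should be reported as Comamonadaceae with their tribe label.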